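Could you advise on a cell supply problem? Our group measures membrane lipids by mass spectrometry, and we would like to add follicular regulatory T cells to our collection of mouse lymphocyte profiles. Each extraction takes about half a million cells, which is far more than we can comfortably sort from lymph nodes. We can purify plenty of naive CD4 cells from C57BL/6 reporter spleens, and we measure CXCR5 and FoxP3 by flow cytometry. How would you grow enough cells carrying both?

Activate the naive cells with TGF-β, anti-IFN-γ and anti-IL-4 present from the outset, and harvest that same culture after 3.5 days. Around 40% or more should carry both markers.

Coat flat-bottom 96-well plates with 2 µg/mL each of anti-CD3 and anti-CD28. Give every well 4×10⁴ cells in 200 µL complete RPMI, beginning your titration at 5 ng/mL TGF-β and 10 µg/mL of each blocking antibody. Reach your half million by pooling many wells, because changing density probably changes how much IL-2 accumulates.

That self-made IL-2 is what keeps the balance. Supplementing it to boost cell numbers suppresses CXCR5, while neutralising it costs you FoxP3. Leave out the usual follicular cytokines, IL-6 and IL-21, as well. TGF-β already supplies the CXCR5 signal, and they would remove nearly all the FoxP3, which withstands them in Tregs from immunised mice but not in newly induced ones.

Stain a sorted sample for intracellular FoxP3 before extracting. These yields rest on one laboratory's experience, and the cells' lipids may differ from natural ones, so pool some freshly isolated cells as a reference.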